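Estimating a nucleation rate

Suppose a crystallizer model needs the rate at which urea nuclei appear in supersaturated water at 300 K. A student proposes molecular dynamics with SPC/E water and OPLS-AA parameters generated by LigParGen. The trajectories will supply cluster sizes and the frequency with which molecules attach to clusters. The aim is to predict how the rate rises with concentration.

A nucleation rate depends on molecules reaching a cluster and on the crystal being stable once formed. LigParGen's urea, in effect a different model from tabulated OPLS-AA, puts both at risk. Its concentrated solutions are too dense, and supersaturated ones can nearly stop diffusing. The ambient crystal, form I, can also become amorphous despite reasonable minimized dimensions and cohesive energy, although support for this is limited to a lone visual observation.

Adopt tabulated OPLS-AA or the urea-optimized GAFF-D3 in full. Simulate form I for roughly 10 ns at 300 K and 1 atm, scaling the axes separately. Require the experimental packing and steady cell lengths near measured values. Then test solution density and diffusion against experiment.

Does this guarantee a correct rate? No. Both models retain form I, but both make the crystal too dense. Tabulated OPLS-AA overestimates diffusion, while GAFF-D3 lets high-pressure form IV persist at almost the same energy. Because attachment depends on transport, begin with GAFF-D3 and identify the polymorph of the nuclei before reporting a rate.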